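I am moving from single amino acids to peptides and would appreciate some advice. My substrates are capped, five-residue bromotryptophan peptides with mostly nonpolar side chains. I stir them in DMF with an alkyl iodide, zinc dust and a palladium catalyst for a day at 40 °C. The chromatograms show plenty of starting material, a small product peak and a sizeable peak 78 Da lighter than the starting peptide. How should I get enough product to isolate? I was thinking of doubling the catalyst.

Traces like these often arise when a hydrophobic peptide dissolves poorly in DMF. Coupling stalls, and some peptide exchanges bromine for hydrogen, giving your lighter peak. More catalyst is unlikely to fix that, so change the solvent first.

Test dissolution at working concentration in 3:2 DMF/DMSO, away from the zinc, which hides undissolved peptide. The coupling tolerates DMSO, but a DMF-rich blend tends to beat DMSO alone. Few substrates have been examined, so run a small 3:1 reaction alongside if you can.

Use anhydrous solvents and bubble argon through the peptide solution for 30 minutes. Charge an argon-filled vial with acid-activated, vacuum-dried zinc (4.4 equivalents) and Pd(amphos)2Cl2 (10 mol%). Follow with solvent, four equivalents of iodide and the peptide. Purge for five minutes, seal, and stir hard at 40 °C for 24–48 hours.

Integrate all three peaks at 220 nm, looking for 80–90% product and less than 10% debromination. If you are far off, recheck solubility and dryness. Otherwise cool, centrifuge, purify by reversed-phase HPLC and confirm purity by NMR.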